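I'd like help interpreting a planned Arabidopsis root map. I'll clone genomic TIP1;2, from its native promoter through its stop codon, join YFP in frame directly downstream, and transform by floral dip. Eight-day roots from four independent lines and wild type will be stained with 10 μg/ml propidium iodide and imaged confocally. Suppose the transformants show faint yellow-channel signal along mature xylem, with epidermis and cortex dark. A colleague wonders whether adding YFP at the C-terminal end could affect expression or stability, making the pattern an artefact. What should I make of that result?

Your colleague's concern is reasonable in principle, since a tag can change a membrane protein's trafficking or turnover. To explain this picture, though, it would have to eliminate the protein from epidermis and cortex while sparing xylem, and TIPs generally tolerate C-terminal fluorescent tags. More importantly, it assumes that a fusion is made. Your fragment runs through the TIP1;2 stop codon, so ribosomes will terminate before reaching YFP, even though it is in frame. Readthrough is normally far too rare to give useful signal, and reinitiation after a full-length coding sequence is very inefficient. All four lines would share this defect.

That leaves the yellow signal to explain. Mature xylem has lignified walls that autofluoresce, which becomes noticeable when you raise the gain on a dark sample. Propidium iodide could add to this wherever it reaches the vessels, because it binds walls, is excited well at 514 nm and can spill into a broad YFP window. The endodermis restricts its entry in intact mature regions, so lignin is the likelier source. Mature vessels are also dead and have no tonoplast to label.

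I would read the result as background fluorescence from plants making essentially no YFP. The dark epidermis and cortex tell you nothing about where TIP1;2 is expressed. Your wild type should show the same xylem signal at identical settings, and unstained roots will reveal any contribution from the dye. Before dipping, redesign the reverse primer to omit the stop codon, add YFP in frame through a short linker, and sequence the junction. With that construct, look for signal that is absent from wild type and outlines the vacuoles of living cells, inside the propidium-stained walls.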